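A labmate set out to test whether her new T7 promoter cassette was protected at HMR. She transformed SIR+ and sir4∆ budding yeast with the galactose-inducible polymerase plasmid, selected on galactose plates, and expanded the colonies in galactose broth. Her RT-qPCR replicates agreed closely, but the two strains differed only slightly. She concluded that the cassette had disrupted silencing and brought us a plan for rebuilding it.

Rebuilding is premature, because an intact silent domain could give this same result. Her cells have been making polymerase since they were plated. Given that long, T7 transcription escapes silencing, and repression that starts above a hundredfold can end up at only a few-fold. Close replicates cannot expose a bias they all share.

She should repeat the transformation using galactose-free plates, then grow three transformants per strain in selective 2% raffinose at 30°C. Once the cultures have gone from OD600 0.15 to 0.7, she should set aside uninduced cells and add galactose to 2%. She should freeze pellets after 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to maintain density.

Using random-primed total RNA, she can calculate (reporter/control in sir4∆)/(reporter/control in SIR+) for each harvest. Polymerase immunoblots, empty-vector controls and an RNA dilution series will cover induction, background and sensitivity. If the mutant is strongly induced around two hours while SIR+ stays near baseline, the cassette is protected, and she should report that ratio with its time.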